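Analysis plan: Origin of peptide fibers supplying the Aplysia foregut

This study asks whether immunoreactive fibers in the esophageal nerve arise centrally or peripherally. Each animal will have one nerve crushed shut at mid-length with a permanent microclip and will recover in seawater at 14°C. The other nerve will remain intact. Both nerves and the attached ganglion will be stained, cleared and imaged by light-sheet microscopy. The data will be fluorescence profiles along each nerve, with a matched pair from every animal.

The primary endpoint will be loss of fluorescence in tissue fixed three days after clipping. An overnight endpoint based on transport velocity is unsuitable because the predicted peak beside the obstruction may be absent. Disconnected fibers fade slowly, probably by degenerating, so staining can be unaltered at 24 hours and erratic at 48, whichever microscope is used.

For the whole ganglion segment and the whole gut segment separately, we will calculate R = (clipped nerve mean − background) / (matching intact nerve mean − background). Imaging settings will be identical, and the animal will be the unit of analysis. A ratio across the clip will not be used, since it cannot separate depletion from accumulation.

Reduced R on the ganglion side, with the gut side preserved, will indicate a mainly peripheral origin. The reverse will indicate a mainly central origin. Neither conclusion requires R above 1 anywhere. Two values near 1 will be classed as inconclusive.

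Because support for this interval is limited and qualitative, spare animals will be fixed later. Biocytin backfills with immunostaining will check the assigned source.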